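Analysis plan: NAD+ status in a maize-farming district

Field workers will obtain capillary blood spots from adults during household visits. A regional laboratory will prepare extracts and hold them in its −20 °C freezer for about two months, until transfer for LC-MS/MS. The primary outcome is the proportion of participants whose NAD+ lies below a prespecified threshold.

The primary analysis will include only extracts protected before freezing, through guanidinium-coated cards or two volumes of acetonitrile per volume of eluate. Cards will travel refrigerated and be extracted promptly, because they lose NAD+.

Unprotected water eluates can drift upward instead, by around 50% to nearly 200%, which would understate prevalence. High readings from these will be classed as indeterminate and prompt recollection, without numerical adjustment.

Since that range is unconfirmed in deficiency, we will verify two-month stability in local samples, including low ones, requiring 100 × stored/initial to fall within 85–115%.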